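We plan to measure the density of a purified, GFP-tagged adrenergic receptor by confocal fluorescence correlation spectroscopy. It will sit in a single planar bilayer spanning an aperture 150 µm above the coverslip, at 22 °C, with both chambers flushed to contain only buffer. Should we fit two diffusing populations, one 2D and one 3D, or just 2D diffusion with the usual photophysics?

Drag from the glass is the common worry with artificial membranes, but yours is suspended far above it.

More relevant is that your focus is much deeper than the bilayer, so nearby molecules could be mistaken for members of it. Simulated depth profiles have that weakness, lumping lipid-bound calcium with unbound ions at the same depth. In cells, receptor on internal membranes diffuses through the focus, giving a millisecond decay that passes for blinking and raises the surface count.

This requires a fluorescent population next to the membrane, however, and you have only buffer on either side. A 3D term would have nothing to describe. Take your second option: fit 2D diffusion with ordinary GFP photophysics, and divide the particle number by the calibrated observation area.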